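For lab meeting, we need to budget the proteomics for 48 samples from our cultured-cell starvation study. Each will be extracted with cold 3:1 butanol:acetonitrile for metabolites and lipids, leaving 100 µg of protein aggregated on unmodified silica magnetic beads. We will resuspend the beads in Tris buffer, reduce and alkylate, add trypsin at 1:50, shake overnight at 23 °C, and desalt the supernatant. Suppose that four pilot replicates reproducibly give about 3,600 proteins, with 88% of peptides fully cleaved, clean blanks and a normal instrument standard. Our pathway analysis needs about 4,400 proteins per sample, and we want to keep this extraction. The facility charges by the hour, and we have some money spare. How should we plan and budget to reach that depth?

You need about 22% more proteins, so the question is whether the missing ones are in the vial and undersampled, or never reach it. Extra instrument hours help mainly in the first case.

A faulty instrument or contamination is unlikely, given the normal standard and clean blanks. Too little starting material is also unlikely, since 100 µg is roughly a hundred typical nanoflow injections. Erratic handling would not give four matching replicates, although a systematic loss would.

Incomplete digestion seems at first to be excluded by the 88% full cleavage. But that figure describes only peptides that left the beads and were identified. Protein that trypsin never reached contributes no missed cleavages. Your solvent leaves a dehydrated aggregate, which then meets plain Tris at 23 °C with little to loosen it. Accessible proteins could digest cleanly while others stay trapped, giving just this tidy but shallow result. Peptides sticking to bare silica could add to the loss, although I would expect that to reduce coverage more than remove whole proteins.

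Ordinary undersampling also survives, because a normal standard does not establish that your method can reach 4,400. However, longer runs cost you 48 times over, whereas a better digestion adds little per sample. I think digestion is more likely than not to be limiting, though I cannot promise it accounts for all 800 proteins.

I would therefore keep the extraction and spend first on a small comparison using spare cells. Digest four bead aliquots as now. Heat another four in Tris with 1% deoxycholate, cool them, and digest with Lys-C and trypsin at 37 °C, removing the detergent by acidification before desalting. Measure peptide yield, then inject equal peptide amounts on your current method. More proteins from the revised digest would show that preparation was the limit.

Budget for those eight injections, the extra reagents and 48 runs at the present length, with the facility's usual overhead. Hold the spare money back, and buy longer gradients only if the revised digest still falls short of 4,400.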